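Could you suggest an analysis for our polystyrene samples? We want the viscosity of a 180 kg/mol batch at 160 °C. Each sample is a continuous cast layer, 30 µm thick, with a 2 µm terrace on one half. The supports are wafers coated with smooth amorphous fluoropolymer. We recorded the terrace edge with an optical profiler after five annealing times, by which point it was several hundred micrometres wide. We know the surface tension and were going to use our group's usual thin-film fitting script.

Your base layer is 30 µm thick, and that makes the usual script appropriate.

Polystyrene above roughly 100 kg/mol does slip on this coating during slow levelling, with a slip length b near 300–350 nm. What matters is how that compares with h₀, the base thickness plus half the step height. A no-slip fit underestimates viscosity by a factor of about 1 + 3b/h₀, which is six for a 200 nm film and still two at 1 µm. Your h₀ is 31 µm, giving about 1.03. That is comparable to the effect of a one per cent error in thickness, so you can go ahead without a slip term.

First, measure the thickness carefully, because it enters as a cube. Next, check that the profiles collapse against x/t^(1/4) after the initial transient. Then solve ∂h/∂t = −(v/3) ∂/∂x[h³ ∂³h/∂x³] numerically from the measured starting shape, adjusting only v. Finally, divide your surface tension by v to obtain the viscosity, and confirm that the later annealing times give consistent values.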